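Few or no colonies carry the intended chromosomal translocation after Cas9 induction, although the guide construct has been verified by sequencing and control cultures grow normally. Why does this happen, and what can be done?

Most likely the breaks are repaired another way, since a translocation needs two simultaneous cuts and the less favored joining of different chromosomes. Assuming this is budding yeast, end joining rarely achieves that, and diploids can repair from an uncut homolog. Supply a donor for each junction, with 50 bp or more of homology per side, at about 1 µg each, while Cas9 is active. Check that each product retains exactly one centromere and that no essential gene is disrupted.

The next possibility is poor cutting, which a correct guide sequence does not exclude. Test each guide alone in a haploid without donor, where efficient cutting should kill most cells. If only one fails, sequence its target and PAM in your strain and replace it. If both fail, check Cas9 and induction. For a GAL promoter, pregrow in raffinose before adding 2% galactose.

Your screen could also be missing rare or slow-growing clones. Run junction PCR on the bulk culture, using a synthetic junction as a positive control and primers outside the donor. A signal that fades suggests a fitness cost, so plate earlier and pick small, late colonies too.

If the event remains rare, select for it with a split marker reconstituted across the junction, then confirm by pulsed-field gel or long reads.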